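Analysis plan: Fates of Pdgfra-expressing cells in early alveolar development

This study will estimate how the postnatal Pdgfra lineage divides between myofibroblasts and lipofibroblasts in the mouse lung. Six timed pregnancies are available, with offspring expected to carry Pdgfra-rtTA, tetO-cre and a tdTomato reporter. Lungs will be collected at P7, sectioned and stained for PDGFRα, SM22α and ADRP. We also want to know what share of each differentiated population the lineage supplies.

**Induction.** The contribution estimates depend on thorough labeling, so pups will be dosed directly. Maternal chow alone is expected to under-label, probably because little doxycycline reaches newborns in milk. Maternal injection would share that dependence.

1. Dams will remain on unmedicated food until delivery, because earlier induction can bring in endothelial cells.
2. At P0, each pup will be weighed and given a single intraperitoneal dose of 100 mg/kg doxycycline in sterile saline.
3. We will obtain the volume in microliters by multiplying 100 by the weight in grams and dividing by the concentration in mg/mL. At 10 mg/mL, a 1.2 g pup needs 12 µL. Needles will be 30-gauge or finer, and any leakage will be logged.
4. Dams will receive chow containing 625 mg/kg doxycycline from P0 until collection.

**Quality checks.** Efficiency will be calculated for each pup as tdTomato-positive, PDGFRα-positive cells divided by all PDGFRα-positive cells. The first litter will be compared with undosed animals of identical genotype, in which labeled cells should be rare. Poor coverage will prompt a review of injection technique, followed if necessary by a pilot of repeated doses. Because the evidence favoring injection lacks firm numbers, one litter will receive maternal chow alone and be analyzed separately.

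**Outcomes.** Fate will be the fraction of tdTomato-positive cells expressing SM22α or ADRP, scored separately for each marker. We expect myofibroblasts to predominate heavily, but will not take that as proof of efficient induction, since a sparsely labeled lung could look the same. Contribution will be the fraction of each marker-positive population carrying tdTomato. Both outcomes will be summarized by pup, accounting for litter.

**Interpretation.** Efficiency will accompany every contribution estimate, and incomplete coverage will be flagged as a source of underestimation. Since exposure continues after the injection, conclusions will concern cells expressing Pdgfra across P0–P7 and cannot be restricted to the day of birth.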